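In the early Drosophila germband, the tissue that lengthens the embryo, differences in alignment exaggerate the myosin polarity gap between normal embryos and twist mutants when polarity is projected onto the head-to-tail axis. The mutants score lower, but reading that as less myosin recruitment to cell junctions mistakes direction for strength. The projected score is A·cos(2δ), where A is polarity amplitude and δ is misalignment, so a 30° misalignment halves it with no loss of myosin.

The likely explanation is that the mesoderm, which folds inwards normally but fails to in the mutants, pulls myosin-rich junctions into line. Alternatively, slight extra recruitment to dorsoventral (back-to-belly) junctions could shift the polarity axis without rotating them.

Compare each cell's unprojected amplitude and its rate of change, and analyse alignment separately. This leaves no clear gap in amplitude. Amplitude still briefly rises slightly faster in normal embryos, so a little extra recruitment remains possible.

Results differ between labs, so check the effect in your own movies with this workable recipe:

1. Match labels and imaging, and synchronise movies to the onset of extension.
2. Exclude pixels within 2 pixels of each vertex, where junctions meet. Computationally unstretch elongated cells, since shape can bias amplitude.
3. Extract the period-2 Fourier component of intensity around each cell's perimeter. Its amplitude gives A and its phase gives the polarity angle. Calculate A before averaging, or differently oriented cells will cancel.
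4. Calculate A's rate of change from 1 minute before to 1 minute after each frame.
5. Plot projected score, amplitude, rate and absolute misalignment over time, with embryos as replicates. Signed angles would cancel.

If the gap shrinks without projection and misalignment differs, report an alignment effect, with confidence intervals for amplitude. If amplitude or its rate differs, test recruitment by measuring myosin density on dorsoventral junctions. Both can occur together. Noise inflates amplitude and scatters angles, so if your signal is weak, first try estimating a chance baseline by shuffling intensities among each cell's junctions.

The projected gap lasts until roughly ten minutes into extension and is not evident afterwards. Shrinking junctions, although myosin-rich, show no clear difference in alignment. The effect isn't established for other mutants, stretched epithelia, other junctional proteins or intensity ratios between junction orientations, so run the same check there.

Mean density over all junctions uses no axis and needs no such correction. Keep the projected score when you want to know how much polarity lies along a body axis, or when absolute misalignment matches between conditions. Otherwise, compare amplitude and alignment separately.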